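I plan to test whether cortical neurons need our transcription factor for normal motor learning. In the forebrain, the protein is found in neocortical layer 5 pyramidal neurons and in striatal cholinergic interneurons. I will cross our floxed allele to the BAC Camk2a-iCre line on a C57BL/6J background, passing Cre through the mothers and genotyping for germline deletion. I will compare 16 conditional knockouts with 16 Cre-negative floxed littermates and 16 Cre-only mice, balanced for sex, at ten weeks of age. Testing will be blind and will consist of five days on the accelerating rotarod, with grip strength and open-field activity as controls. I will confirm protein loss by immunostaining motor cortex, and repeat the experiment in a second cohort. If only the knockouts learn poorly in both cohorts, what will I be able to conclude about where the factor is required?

The location I can claim depends on where Cre removes the protein, and so far I only plan to look in motor cortex. This driver recombines widely in the forebrain, including the striatum. Deletion in hippocampal neurons or striatal projection neurons should matter little, since they lack the factor. The cholinergic interneurons are the real alternative, because they contain it and could plausibly affect rotarod learning.

It is tempting to assume that they are spared because Camk2a is mainly associated with projection neurons. But recombination is permanent, and weak or brief expression of an efficient Cre can be enough. A BAC transgene also need not reproduce the adult pattern of the native gene exactly. I do not know that these interneurons will be deleted, but the risk is too large to dismiss from the promoter's name.

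The other explanations are better covered. Maternal transmission and genotyping address germline deletion, and the Cre-only group addresses effects of the transgene. Grip strength and open-field activity should reveal gross weakness or altered activity. Blinding and a second cohort make bias and chance unlikely. Yet a striatal deficit would pass all of those checks and replicate just as well as a cortical one. Loss of staining in motor cortex would look the same in either case.

As planned, then, I could conclude with good confidence that normal rotarod learning needs the factor in cells targeted by this Cre line. I could not assign the requirement to cortex, or separate a developmental role from one during training.

The same brains can resolve the main ambiguity. I will stain striatal sections for the factor together with choline acetyltransferase, comparing the first knockouts with their floxed littermates before breeding the full cohorts. If the interneurons retain the protein, a learning deficit will point to neocortical layer 5 as the likely site, though not to motor cortex in particular. If they lose it, I will report a probable forebrain requirement and leave open which of the two populations is responsible.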